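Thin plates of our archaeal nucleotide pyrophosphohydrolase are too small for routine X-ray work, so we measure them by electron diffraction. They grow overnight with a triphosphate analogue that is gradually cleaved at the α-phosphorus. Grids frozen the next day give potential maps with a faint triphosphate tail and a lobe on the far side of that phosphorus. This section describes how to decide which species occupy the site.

Take the product model from the same analogue co-crystals, kept until cleavage is complete. Electron diffraction averages reacted and unreacted sites just as X-ray diffraction does.

1. Reserve part of the suspension and add no fresh analogue, which would resupply substrate. Product generated in place can hold its inverted pose, even when no metal or leaving group is visible.
2. Assay the suspension for the first-order rate constant k. Freeze grids around 3/k and later, because this gives about 95% conversion but crystals may lag.
3. Require omit maps with a clear monophosphate and no tail, since completion must be established independently.
4. Build the phosphate from those maps, so that no borrowed pose biases it.
5. Compare it with product soaked into apo plates. Added product may relax and miss the lobe, falsely suggesting five-coordinate phosphorus. This behaviour is documented for only one enzyme, and matching poses make either reference acceptable.
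6. Refine tetrahedral substrate and aged product with occupancies summing to one. Check for a weakened tail and attacking water, because fitting the lobe alone cannot exclude an intermediate.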